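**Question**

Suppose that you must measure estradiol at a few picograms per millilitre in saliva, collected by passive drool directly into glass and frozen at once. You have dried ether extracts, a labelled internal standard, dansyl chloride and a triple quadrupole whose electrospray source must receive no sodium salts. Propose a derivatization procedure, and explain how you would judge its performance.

**Model answer**

Loss onto collection swabs, the familiar hazard with saliva, is excluded by direct collection.

The difficulty is that a trace assay must do without its standard reaction medium. Organic promoters rank differently in different reactions, so the textbook substitute may form less product. A co-reacting standard suffers equally, which masks the problem.

Here that substitute is DMAP. It is effective with an activated aryl fluoride, but gives about 70% of the carbonate yield with dansyl chloride and 40% with pyridine-3-sulfonyl chloride. Low samples would needlessly become unquantifiable.

The base for this reagent should be quinuclidine, which matches carbonate, plausibly because it deprotonates the phenol more readily. Add the free base in acetonitrile with dansyl chloride, allowing enough to neutralize the HCl, and heat for 15 minutes at 60 °C. Derivatize equal spikes in carbonate and desalt both sets identically. Calculate 100 × (absolute area with quinuclidine)/(absolute area with buffer), and accept the conditions when it is about 100%.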